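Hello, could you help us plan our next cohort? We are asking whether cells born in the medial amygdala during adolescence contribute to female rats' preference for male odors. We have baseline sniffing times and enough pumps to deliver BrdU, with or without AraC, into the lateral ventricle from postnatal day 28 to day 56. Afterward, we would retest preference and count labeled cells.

Limited evidence suggests that neither drug reaches medial amygdala progenitors from the ventricle. Give both groups daily intraperitoneal BrdU instead, then verify AraC separately, because restored labeling does not establish suppression.

Pilot AraC against vehicle, calculating 1 − (mean AraC count ÷ mean vehicle count) in the amygdala and a periventricular control. Proceed if both decline, and check delivery and dose if neither does. If only the control declines, validate local infusion or change targets. Without amygdala knockdown, unchanged odor preference says nothing about those cells.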